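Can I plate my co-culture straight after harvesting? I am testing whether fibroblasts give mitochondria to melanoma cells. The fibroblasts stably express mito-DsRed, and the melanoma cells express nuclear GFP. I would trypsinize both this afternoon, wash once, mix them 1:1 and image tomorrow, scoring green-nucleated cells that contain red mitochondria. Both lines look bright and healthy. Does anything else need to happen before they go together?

Yes, plate them this afternoon. A delay is needed when donors have been stained with MitoTracker, because they keep releasing dye after rinsing, and it labels the recipients' own mitochondria. Such donors need about a day in dye-free medium first. Your red signal comes from mito-DsRed, an expressed protein that does not seep out and stain neighboring cells, so there is nothing to wash out. Harvest and mix as planned, set your red threshold on melanoma cells grown alone, and use confocal stacks to confirm that the red mitochondria lie inside them.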